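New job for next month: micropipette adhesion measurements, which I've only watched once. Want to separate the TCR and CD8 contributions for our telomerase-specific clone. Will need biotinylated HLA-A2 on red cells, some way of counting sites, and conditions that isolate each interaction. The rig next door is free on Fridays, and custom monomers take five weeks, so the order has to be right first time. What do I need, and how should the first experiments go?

Order four monomers, all enzymatically biotinylated at the heavy chain C terminus: telomerase peptide and an irrelevant peptide, each on wild-type A2 and CD8-null D227K/T228A A2. Cognate mutant isolates TCR binding, irrelevant wild type isolates CD8, cognate wild type gives both plus cooperation, and irrelevant mutant gives background. About 100 to 200 µg each is ample. Confirm whether your clone recognises the native or anchor-modified peptide, then order now, given the five weeks.

Biotinylate human red cells at several biotin-X-NHS concentrations, saturate with streptavidin, wash and add monomer. Count sites with saturating PE-BB7.2 and Quantibrite PE beads, and measure TCR and CD8 likewise for each session. Start around 10 to 100 sites per square micron for cognate ligand. CD8 alone may need 1,000 or more.

Spend the waiting Fridays practising pipette handling and measuring background. Once monomers arrive, find densities giving 20 to 80% adhesion at two seconds, with background below about 5%. Then test five or six contact times from 0.25 to 5 seconds, using 50 touches per pair and three to five pairs per time, keeping temperature and contact area constant.

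Convert adhesion frequency P to mean bond number, −ln(1−P), and normalise for density before comparing. Binding above the summed TCR and CD8 values indicates cooperation. A blocking anti-CD8 Fab provides a cross-check, and a fallback if the mutant fails.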